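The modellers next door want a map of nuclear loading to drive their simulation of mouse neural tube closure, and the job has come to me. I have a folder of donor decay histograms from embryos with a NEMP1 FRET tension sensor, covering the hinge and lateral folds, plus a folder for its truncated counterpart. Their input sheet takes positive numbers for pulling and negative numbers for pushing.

If I enter sensor minus control, I could make their simulation push where the embryo pulls. Anchorless controls mostly have shorter lifetimes, but NEMP1 and nesprin-2G can show the opposite in mouse limb buds. With so little evidence, I'll have to check neural tissue myself.

I'll refit first, since blending in the quick decay, probably autofluorescence, would distort the map. Each whole field gets a two-exponential Poisson fit including the instrument response, with an automatic tail cutoff. I'll carry its fast lifetime and response unchanged into each nucleus's pooled decay and retain just the slower lifetime.

Then I need answers. Does the truncated protein reach the envelope? Is it steady from hinge to fold? Is its mean below the sensor's? Does a donor-only construct exceed both? I'll also request fresh embryos to see whether Rho-kinase inhibition lowers the sensor's lifetime against vehicle, and whether stretching shifts or broadens it.

If the control is steady and the sensor responds, I'll send hinge-to-fold sensor differences per embryo. Their sheet must accept relative loading, because these data establish neither compression nor piconewtons.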